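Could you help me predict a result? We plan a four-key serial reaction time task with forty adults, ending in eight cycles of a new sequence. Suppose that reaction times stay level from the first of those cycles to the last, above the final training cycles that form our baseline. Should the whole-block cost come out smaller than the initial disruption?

You are summarising many cycles with one number, which shrinks any change confined to a few of them. In trypanosomes, similarly, newly labelled fatty acids can escape detection, probably because a large unlabelled pool swamps them.

Such shrinkage needs parts that differ. Ordinarily, people start adapting within two or three cycles of a new sequence, so later responses probably dilute the early cost. But your supposed curve is flat, and your baseline contains no readjustment to the old sequence.

Expect the two costs to agree, apart from noise. Subtract each person's baseline median from their median correct reaction time over all eight cycles, since using every cycle gives the more precise score.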